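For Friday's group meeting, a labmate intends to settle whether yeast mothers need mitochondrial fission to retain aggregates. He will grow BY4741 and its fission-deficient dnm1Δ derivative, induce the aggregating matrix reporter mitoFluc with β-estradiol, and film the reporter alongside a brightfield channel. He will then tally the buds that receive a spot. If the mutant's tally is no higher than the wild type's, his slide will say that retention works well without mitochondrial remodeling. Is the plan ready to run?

The plan needs a mitochondrial marker before that slide can be written. In BY4741 expressing mitoFluc, dnm1Δ cells hold their aggregates mainly in net-like mitochondria, and fewer buds inherit them. He should therefore expect a low tally, but his two channels will not show the structures around the spots.

Deleting the fusion gene FZO1 as well keeps the mitochondria tubular, and more buds then inherit aggregates than in wild type. Remodeling stops in both mutants, so his general claim would be wrong.

He should first image shape and aggregate position in his two strains. On seeing nets, he should add dnm1Δ fzo1Δ, which he can build by deleting DNM1 first and integrating the reporter last. He should score the fraction of all buds receiving any aggregate, then compare cells with matching aggregate counts, because inheritance rises with number.

The nets might conceal a fission defect, or the FZO1 deletion might itself harm retention. His slide should therefore show all three strains and describe the double mutant's defect as the effect of losing both fission and fusion.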